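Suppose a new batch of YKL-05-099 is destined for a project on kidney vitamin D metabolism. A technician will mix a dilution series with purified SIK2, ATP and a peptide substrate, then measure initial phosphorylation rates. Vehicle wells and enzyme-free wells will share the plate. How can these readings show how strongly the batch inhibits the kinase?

In mice, this drug also raises parathyroid hormone, giving responses a second possible source. Results there vary by lab, so animal work needs its own hormone time course against vehicle. With purified enzyme, however, no hormone lies between drug and readout.

Assuming constant background b, each rate is v = b + a × f, where a is uninhibited activity and f is the fraction remaining. Vehicle gives v₀ = b + a, so f = (v − b)/(v₀ − b).

Fit f against log concentration, and report the IC50 as SIK2 inhibition at your ATP concentration.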